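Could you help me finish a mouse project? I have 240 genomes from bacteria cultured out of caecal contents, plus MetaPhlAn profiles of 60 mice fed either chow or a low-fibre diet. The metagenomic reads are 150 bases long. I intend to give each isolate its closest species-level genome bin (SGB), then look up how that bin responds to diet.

Before looking anything up, find out what MetaPhlAn calls each isolate. It recognises marker genes, so it can report all the isolates closest to one SGB under another, even with matching databases. You would then read the wrong organism's diet response.

1. Run FastANI against the SGB representatives from your profiles' release. Provisionally accept best hits above 94% identity and 30% aligned fraction. These are working cutoffs from human gut bacteria, so check how they fare in mice.
2. With only 240 genomes, test them all. Use ART to simulate 150-base reads from each separately at tenfold coverage.
3. Profile each set with the version, database and settings used for the mice. Expect one dominant SGB, and suspect contamination or ambiguous markers if several are substantial.
4. Tabulate the two labels. Keep agreements, rename bins that consistently receive another label, and settle mixed bins isolate by isolate.
5. Give FastANI failures their MetaPhlAn label, excluding genomes that neither assigns.

Keep both labels on file, and join to the diet data on the exact printed identifier.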